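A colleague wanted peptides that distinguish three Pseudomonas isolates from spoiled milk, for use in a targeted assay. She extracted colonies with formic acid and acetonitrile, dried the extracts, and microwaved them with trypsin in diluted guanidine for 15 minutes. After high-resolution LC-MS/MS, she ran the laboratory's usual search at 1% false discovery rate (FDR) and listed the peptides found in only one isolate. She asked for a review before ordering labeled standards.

Such a brief, hot digestion leaves many sites uncut, so long peptides can make up most of the sample. Her usual search allows two missed cleavages and never scores anything beyond that. Allowing five should give roughly two to three times as many peptides, and a region apparently unique to one isolate may turn up in another inside a longer product.

She should hold the order and plot M = z × (m/z − 1.0073) for every fragmented precursor, since her identification list cannot reveal what was excluded. A large share above 3,000 Da points to incomplete digestion. She should then search with five missed cleavages, a mass ceiling near 6,000 Da, and length and charge ranges to match.

The expected gain rests on limited evidence, so she should compare limits of two through five on one run per isolate at 1% FDR, going higher if counts keep rising. The marker list should be rebuilt with the smallest limit near the plateau. Because partial products make unreliable quantitative targets, she should confirm her candidates in a thorough digest.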